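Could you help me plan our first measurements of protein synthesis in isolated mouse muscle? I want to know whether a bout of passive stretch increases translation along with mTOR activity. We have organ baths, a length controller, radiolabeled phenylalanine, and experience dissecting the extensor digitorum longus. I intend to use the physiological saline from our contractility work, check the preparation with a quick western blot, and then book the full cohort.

That shortcut could leave you reporting that stretch activates mTOR without affecting translation, when the bath was the limitation. Even with glucose and 1× MEM amino acids, Krebs-Henseleit saline can preserve the phosphorylation response while hiding the whole synthesis response. Here is my plan.

**Order high-glucose DMEM.** Use this 25 mM glucose medium for both endpoints. Improvising an enriched saline is unreliable because the component responsible has not been identified.

**Let incorporation decide whether to proceed.** This advice rests on limited work from a single group, so establish that stretch increases labeling in a pilot. Its effect size and variance determine your cohort. A positive blot with flat labeling sends you back to the medium.

**Incubate and stretch.** Set optimal length, roughly 13.5 mN passive tension, in 37 °C DMEM gassed with 95% O₂/5% CO₂. Renew it half-hourly. After 30 minutes of equilibration, deliver 90 minutes of intermittent 15% stretch, leaving controls at optimal length.

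**Label.** During the closing half hour, use DMEM with phenylalanine raised from 0.4 to 2.7 mM and ³H-phenylalanine at 10 µCi/mL. Reserve some for counting.

**Recover the protein.** Follow three ice-cold PBS rinses with homogenization in 10% trichloroacetic acid and five or more pellet washes. Solubilize in 0.15 M NaOH at 55 °C for an hour, then measure radioactivity and protein.

**Work out the rate.** Divide cpm per mg protein by the medium's cpm per nmol phenylalanine, then by 0.5 hours, to obtain nmol per mg per hour.

**Verify signaling in DMEM.** The responses of p70S6K Thr389 and 4E-BP1 Ser64 should disappear when stretched and resting muscles both receive 150 nM rapamycin. Avoid relying on S6 phosphorylation, which still responds under the drug. Report total 4E-BP1 on its own, since it can drop and exaggerate normalized values.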